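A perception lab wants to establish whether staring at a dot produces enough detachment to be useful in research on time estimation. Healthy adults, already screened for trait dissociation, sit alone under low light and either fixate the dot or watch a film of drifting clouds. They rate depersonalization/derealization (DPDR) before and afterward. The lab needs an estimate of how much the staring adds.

Let S be the DPDR change from the setting, D the addition from staring, and C the addition from the control activity. Subtracting group changes gives

(S + D) − (S + C) = D − C.

Recovering D therefore requires C near zero. Passive nature viewing here tends to detach average and high dissociators, making C positive and hiding part of D. Substitute a factual article, read under identical conditions. Support for reading is limited, so verify that readers' DPDR stays flat across trait levels. Score absorption separately, since reading can increase it.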